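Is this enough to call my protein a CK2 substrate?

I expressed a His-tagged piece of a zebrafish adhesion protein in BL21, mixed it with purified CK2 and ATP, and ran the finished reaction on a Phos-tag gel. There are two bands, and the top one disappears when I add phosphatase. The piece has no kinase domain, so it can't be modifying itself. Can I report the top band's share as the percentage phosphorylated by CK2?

Not yet. Your phosphatase result shows that phosphate is present, but it cannot tell you when it arrived. BL21 may have added it during expression, which requires no kinase activity from your protein. There is too little evidence to predict which constructs are affected, but checking is easy.

Load the protein straight from the freezer beside a phosphatase-treated aliquot, using gels with and without Phos-tag. If a phosphatase-sensitive slow band appears only on the Phos-tag gel, the stock was already modified.

In that case, incubate it with alkaline phosphatase that has no His tag, continuing until further treatment makes no difference. Rebind your protein to nickel resin and wash away the phosphatase, which would otherwise compete with CK2. Elute, dialyze into phosphate-free, EDTA-free kinase buffer, and see how much shift survives.

Either way, rerun the assay with a zero-minute sample and a control lacking CK2. Work out top/(top + bottom) for each lane, and report the final value minus the zero-minute value. You can credit CK2 with that increase if the control stays flat.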